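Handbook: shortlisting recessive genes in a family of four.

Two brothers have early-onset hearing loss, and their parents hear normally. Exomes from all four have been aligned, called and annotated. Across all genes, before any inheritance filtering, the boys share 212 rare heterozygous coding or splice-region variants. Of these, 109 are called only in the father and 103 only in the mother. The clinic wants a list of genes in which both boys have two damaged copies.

The parental counts add up to 212, so every shared variant already has a parent of origin. Requiring one variant from each parent loses a gene when the caller misses a carrier parent, typically beside a repeat. That leaves a variant present in both children and called in neither parent. This family has none, so use the standard filter.

1. Group the 212 variants by gene, including genes with no link to deafness, because the cause may be new.
2. Keep genes with at least one paternal and one maternal variant, because those variants lie on opposite copies.
3. Set aside genes whose variants all come from one parent, because the other copy has no candidate change.
4. Rank the pairs by population frequency, predicted effect and fit to the hearing loss, because inheritance alone does not show harm.
5. Confirm the leading pair in all four people by Sanger sequencing, since a diagnosis may rest on it.
6. Search separately for homozygous variants and deletions, which this list does not cover.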